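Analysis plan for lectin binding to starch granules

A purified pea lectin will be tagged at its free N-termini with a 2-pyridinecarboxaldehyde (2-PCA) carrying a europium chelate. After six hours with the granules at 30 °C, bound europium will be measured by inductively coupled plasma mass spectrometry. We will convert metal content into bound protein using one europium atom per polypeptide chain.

The conversion factor will be measured first, because total europium cannot reveal tags per chain. Surplus 2-PCA labels withstand dialysis on the cytochrome CjX183-D but wash off RNase A and myoglobin. Should this lectin retain them, each affected chain would be counted more than once.

We will dialyze an aliquot for 24 hours at 4 °C, count tags by intact protein mass spectrometry, and recount after six further hours of dialysis at 30 °C. Remaining extras or inadequate labeling will trigger a reagent screen. Otherwise, we will proceed, correcting for the tagged fraction.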